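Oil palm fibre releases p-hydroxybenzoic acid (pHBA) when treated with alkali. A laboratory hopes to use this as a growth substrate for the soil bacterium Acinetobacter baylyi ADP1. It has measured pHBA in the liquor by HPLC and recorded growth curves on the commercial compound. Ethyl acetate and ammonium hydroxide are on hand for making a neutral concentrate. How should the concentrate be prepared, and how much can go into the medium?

Begin with charge balance. At neutral pH, each pHBA carries about one negative charge and needs one ammonium ion. Every other acid group needs one as well. If P is the pHBA concentration and A is the concentration of other acid equivalents, the ammonium-to-substrate ratio is

R = (P + A)/P = 1 + A/P.

An HPLC assay for pHBA reports only P. Extracting at pH 2 and evaporating also collects A, because most carboxylic acids are uncharged at that pH. R can reach about four, and the inhibition can outweigh any additional food. Dilution lowers both concentrations but leaves R unchanged, so a strong feed requires separation.

An acid's extractable, uncharged fraction is 1/(1 + 10^(pH − pKa)). At pH 5.5, that is about a tenth for pHBA, whose pKa is near 4.5, but a hundredth for an acid with a pKa of 3.5. Stronger acids should therefore tend to stay behind, which suggests this procedure.

1. Set the liquor to pH 5.5 and extract twice with equal volumes of ethyl acetate.
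2. Shake the solvent with about twenty portions of plain water, each one-eighth of its starting volume. Top up the solvent to keep at least a third of that volume, and stop when assays show little pHBA emerging.
3. Evaporate the pooled water to about 75 mM pHBA and neutralize with ammonium hydroxide.
4. Measure ammonium and calculate R. Repurify if it is well above one.
5. Grow the bacterium on pure pHBA with increasing ammonium to find its limit, L.
6. Keep total pHBA supplied below (L − M)/(R + b), where M is the medium's ammonium and b is the measured net ammonium added per pHBA by pH control. Feed it in small doses.

Support for this workup is limited and comes from poplar. Confirm recovery from palm liquor, and check for organic inhibitors against pure pHBA at matched ammonium.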